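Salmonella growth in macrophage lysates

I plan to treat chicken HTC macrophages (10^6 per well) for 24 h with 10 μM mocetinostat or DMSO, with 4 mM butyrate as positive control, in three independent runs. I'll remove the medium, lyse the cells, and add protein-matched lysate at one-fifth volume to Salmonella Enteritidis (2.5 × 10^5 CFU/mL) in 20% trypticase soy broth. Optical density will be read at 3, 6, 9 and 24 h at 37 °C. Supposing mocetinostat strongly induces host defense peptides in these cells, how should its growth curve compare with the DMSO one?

The comparison rests on the two lysates differing mainly in their antibacterial content. Both supply nutrients to dilute broth, but matching protein and added volume should largely equalise that contribution. If mocetinostat reduces cell yield, matching also prevents a smaller harvest from hiding the induction.

One difference that does not cancel is the drug itself, carried over in cells and residual medium. As a rough estimate, 10 μL of medium in 100 μL of lysate, diluted fivefold, gives 0.2 μM mocetinostat, with cell-associated drug adding somewhat more. This compound targets eukaryotic histone deacetylases and would have to be a potent antibiotic against a Gram-negative organism to matter at such levels, which is unlikely. Spiking it into DMSO lysate would check this directly. Any antibiotics in the culture medium would be more consequential, so they should be omitted or rinsed away.

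Removing the medium also discards secreted peptides, and some of those left in the cells may be unprocessed or bound to lysate components. This reduces the effect but should not reverse it. Strong induction should still enlarge the cellular pool, and dilute broth and a small inoculum favour detecting its activity. Partial inhibition is nevertheless more plausible than sterilisation.

The mocetinostat curve should therefore rise later and lie below the DMSO curve, with butyrate shifting in the same direction. At 3 h, both cultures will probably be near the optical detection limit. Separation should be clearest at 6 and 9 h, and may narrow or disappear by 24 h as survivors reach stationary phase. After subtraction of each lysate's bacteria-free blank, that delay would indicate increased antibacterial activity in the treated cells, consistent with host defense peptide induction, although it would not identify the molecules responsible.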